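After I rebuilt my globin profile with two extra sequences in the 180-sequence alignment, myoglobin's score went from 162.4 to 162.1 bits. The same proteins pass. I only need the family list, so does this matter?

No, it doesn't matter. Adding two sequences slightly changes the sequence weights and the estimated probabilities in the profile, so scores are expected to shift a little. A change of 0.3 bits out of 162 is negligible, and the drop does not mean the model is worse.

Since the same proteins pass, your family list is ready to use. Keep the rebuilt profile with its alignment, and note the cutoff and database version so that you can reproduce the list.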